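What do several passed checks prove? A drug milled with a carrier can satisfy thermal, diffraction and infrared tests although much has been lost, probably to heat and shear. None of them measures how much intact drug remains.

Likewise, an engineered mouse can pass both blotting and sequencing while carrying an unwanted normal gene copy, since its other chromosome provides the same signal. Checks that overlook the same thing will endorse the same error.

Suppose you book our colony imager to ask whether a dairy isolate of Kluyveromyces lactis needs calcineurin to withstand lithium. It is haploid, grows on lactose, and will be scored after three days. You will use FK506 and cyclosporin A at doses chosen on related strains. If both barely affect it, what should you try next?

Your assays also leave one thing unverified, so a single lapse could spoil both. Here the overlooked quantity, like the extra gene copy, is calcineurin that remains functional. Different binding proteins cannot ensure that either drug reaches it, and you could abandon a relevant pathway.

In tolerant Cryptococcus gattii, both drugs can underestimate the need for calcineurin, probably by inhibiting it incompletely. To test that suspicion in your yeast, make two independent mutants lacking calcineurin activity. Compare them with the treated and untreated parent, with and without lithium, looking for greater damage from deletion. Add triplicate shaken growth curves, as residual mutant growth on agar may also prove misleading.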